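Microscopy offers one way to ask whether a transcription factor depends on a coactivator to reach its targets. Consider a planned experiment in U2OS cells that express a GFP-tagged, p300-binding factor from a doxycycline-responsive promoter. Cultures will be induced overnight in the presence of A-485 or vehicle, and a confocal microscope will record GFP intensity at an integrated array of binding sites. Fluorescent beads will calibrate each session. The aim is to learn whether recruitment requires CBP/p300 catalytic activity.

Spot brightness can depend on the supply of factor as well as its binding, and equal doxycycline does not guarantee equal supply. Calibration beads, like ChIP spike-ins, leave differences in abundance uncorrected.

In 4D6 thymic epithelial cells, inducible Gal4DBD-CTT, a fusion containing Aire's CBP/p300-binding tail, becomes slightly more abundant after 24 hours of A-485 or dCBP-1. Other lines and factors may behave differently, so begin by measuring yours. Additional protein could, in principle, keep a spot bright despite poorer recruitment.

Grow three cultures per condition with identical doxycycline, following the imaging timetable exactly. Quantify the factor by immunoblot in both nuclear fractions and whole-cell SDS lysates, relying on the latter to distinguish changed abundance from redistribution or altered extraction. Verify inhibition in the same material by probing for H3K27 acetylation.

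Where abundance agrees, image at the common dose. Where it differs, hold the vehicle dose fixed and test a doxycycline series with A-485, going downward if the factor is elevated. Collect images at the concentration that reproduces the vehicle protein level.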